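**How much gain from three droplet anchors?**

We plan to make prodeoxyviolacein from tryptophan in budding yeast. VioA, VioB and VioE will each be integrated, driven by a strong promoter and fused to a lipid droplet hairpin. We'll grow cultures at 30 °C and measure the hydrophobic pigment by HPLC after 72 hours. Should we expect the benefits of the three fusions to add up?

**Best answer**

You are sending three proteins to a destination that gets no bigger. When newcomers share a fixed resource, each can succeed at another's expense. In fly wings, an overexpressed active receptor can lower the very signal it should raise, probably by taking a partner that a native receptor needs.

Your fixed resource is droplet surface. VioE, with the most oil-loving substrate, has most to gain there, and VioA and VioB may displace it. You could get a modest titer and wrongly decide that anchoring does little.

Anchored proteins appear to compete, and even two helpful fusions together can give less than half the product of the better one. So start with four strains: the cytosolic parent, VioE anchored facing inward, VioE facing the cytosol, and VioA facing the cytosol. Leave the other enzymes soluble in each, and combine only fusions that help. Some labs find no penalty, so check yours by running every combination beside the best single fusion.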